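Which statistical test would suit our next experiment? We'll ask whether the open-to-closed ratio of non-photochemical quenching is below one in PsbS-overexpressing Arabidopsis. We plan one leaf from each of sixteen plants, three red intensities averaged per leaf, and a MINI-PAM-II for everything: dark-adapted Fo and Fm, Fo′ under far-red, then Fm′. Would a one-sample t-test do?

Pseudoreplication would be most reviewers' concern, but you have one value per plant. However, your numerator comes from two close readings taken in different instrument modes. A shift between modes is shared by all replicates, so a significance test treats it as a real effect.

Your far-red mode can increase the measuring-light output, inflating Fo′ and lowering the ratio. Overexpressors are expected near 0.9, so the bias could rival the departure from one that you're testing.

Correct the inputs first. Find the far-red on/off signal ratio of an inert fluorescent standard at your settings, divide every far-red reading by it, and subtract photosystem I fluorescence from all readings. Then add five minutes of recovery, pairing F′ with an immediate Fm′ every 30 seconds. With centres reopened, regress Fm/F′ − 1 on Fm/Fm′ − 1, fitting leaves separately because intercepts can differ. Each slope is a second estimate of that plant's ratio. If slopes and corrected ratios agree, run your t-test on the sixteen corrected values.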